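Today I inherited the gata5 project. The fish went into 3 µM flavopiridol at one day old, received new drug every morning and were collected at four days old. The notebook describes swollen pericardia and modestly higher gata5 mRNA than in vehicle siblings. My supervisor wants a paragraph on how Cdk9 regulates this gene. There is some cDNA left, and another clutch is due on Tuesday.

It is tempting to write that Cdk9 represses gata5, but what shows that the kinase was off on day four? Heart damage can outlast inhibition, and new drug is no guarantee. By that age, Ser2 phosphorylation on polymerase II can be back to normal, with extra Cdk9 protein and gata4 raised after an initial dip. Perhaps gata5 dips too. The evidence is slim, so I need to look.

On Tuesday's clutch, my essential addition is a collection three hours after dosing, followed by daily ones through harvest. Each needs gata5 qPCR and blots for phospho-Ser2, total polymerase, Cdk9 and loading. I will express normalised phospho-Ser2 as a fraction of the matched sibling value and trust the first RNA result where that fraction is well under one.

I need that early RNA even if phosphorylation never recovers, since messages can bounce back regardless in cancer cells on other CDK inhibitors. A knockdown verified at the protein level comes next. Today's paragraph will say only that gata5 is higher after long exposure, possibly through compensation.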